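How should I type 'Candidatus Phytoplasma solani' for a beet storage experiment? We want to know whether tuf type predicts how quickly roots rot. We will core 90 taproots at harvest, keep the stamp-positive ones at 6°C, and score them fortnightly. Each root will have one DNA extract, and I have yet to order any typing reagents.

Best answer: Every subject here needs a label from an assay other than the one that enrolled it. In such designs, unlabelled subjects waste their follow-up, and merged labels blur real contrasts. With the conventional nested tuf PCR and HpaII, you could score dozens of roots for months and never use the data, while pooling tuf-d with tuf-b.

Buy two primer systems and two enzymes. Start with Tuf1f/Tuf1r followed by fTufAy/rTufAy, but be ready for nearly half of the infected taproots to give no usable 940 bp band. Why this happens is unsettled. Put the original extracts of weak and negative roots through fusAF1/tufBR1, then semi-nested fusAF2/tufBR1, which usually rescues them. Give each product an HpaII digest at 37°C and, in another tube, a TaiI digest at 65°C to tell tuf-d from tuf-b, using references amplified with the corresponding primers.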